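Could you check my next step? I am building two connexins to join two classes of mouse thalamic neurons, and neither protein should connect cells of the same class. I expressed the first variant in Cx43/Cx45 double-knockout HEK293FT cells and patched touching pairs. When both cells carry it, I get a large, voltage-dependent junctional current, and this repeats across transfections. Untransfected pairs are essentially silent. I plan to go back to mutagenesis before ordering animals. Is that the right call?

Currents like these arise when hemichannels in adjacent membranes dock and open a path between the cells. Your untransfected pairs are silent, so the added variant is the straightforward explanation. Yes, redesign it.

There would be reason to wait if the signal came only from Xenopus oocytes, where an engineered connexin can pair with itself despite showing no detectable tendency to do so in mammalian cells. Your recordings already come from a mammalian line with its native coupling removed, which is the evidence that should decide a mouse project.

Make the next set of mutants and confirm that they reach the membrane. Screen each for docking with itself, its partner, Cx36 and Cx43. Patch the survivors in the same knockout line, starting with about ten pairs per condition and including your present variant as a positive control. Advance a design when the mixed pairing conducts and both same-variant pairings stay at the untransfected level, with uncertainty narrow enough to exclude a leak that would disturb your thalamic circuit.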